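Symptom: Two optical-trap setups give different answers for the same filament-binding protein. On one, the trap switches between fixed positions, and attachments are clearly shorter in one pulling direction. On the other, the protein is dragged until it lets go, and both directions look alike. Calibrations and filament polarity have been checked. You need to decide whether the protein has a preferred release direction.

Possible cause: Lifetime at a given force can depend on loading history. Switching the trap delivers a loading spike that may change how the bond breaks. Larger samples and dwell-time cutoffs cannot undo that.

Remedy: Test one preparation with both switching and slow ramps. For ramps, fix the trap and move the stage both ways so that stiffness times speed is 5–6 pN/s. Count only attachments formed at zero force with the bead centered. Obtain the true loading rate r(F) from line fits over the 200 ms preceding rupture. Convert each direction's rupture forces to off-rates using k(F) = r(F)p(F)/S(F), with p their probability density and S the surviving fraction. Bootstrap the errors, apply a Kolmogorov–Smirnov test to the two force distributions, and confirm that a known asymmetric binder still looks asymmetric.

Interpretation: Superimpose the protocols' rates for each direction. Switching remains usable where they match. Where they differ, call the asymmetry protocol dependent and try several rise times. The effect is documented for only one dynein fragment, and its mechanism is unproven.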